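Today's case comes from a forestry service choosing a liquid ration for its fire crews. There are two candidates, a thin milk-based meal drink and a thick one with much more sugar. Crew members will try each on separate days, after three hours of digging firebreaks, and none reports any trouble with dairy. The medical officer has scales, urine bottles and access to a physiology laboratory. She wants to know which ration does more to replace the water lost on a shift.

Most of you would subtract urine from intake and divide by intake. But that counts water passed in stool as retained. Hard work can impair carbohydrate absorption, even in people who normally tolerate milk, and unabsorbed sugar holds water in the bowel. The thick ration could therefore produce less urine while leaving the crew no better hydrated. Giving everyone both rations won't cancel an error that depends on the ration.

So here is what she should do. First, calculate each ration's water as mass minus solids, and add water from other food and drink. Note lactose content and carbohydrate per kilogram of body mass.

Second, and this matters most, collect stool separately from urine after each ration. Weigh it, or weigh the person before and after defecation with the bladder already empty. Record consistency.

Third, after a day of meals low in fermentable carbohydrate, record breath hydrogen and gut symptoms at baseline and every 30 minutes for at least four hours. A rise above 10–20 ppm suggests malabsorption, even without symptoms, but doesn't measure water loss. Ask about later diarrhoea too.

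Fourth, do the balance:

Retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses.

Dry samples to find the fraction, or try 0.75 to 0.90. Notice that just 200 g of extra stool cancels 150–180 ml of saved urine.

Fifth, compare rations within each person, entering zero for no bowel movement. Plot everyone, since a few people can drive the mean.

Sixth, check against nude body mass, plasma osmolality and plasma volume, remembering that the scales also weigh fluid still unabsorbed in the gut.

If the winner changes with the water fraction, she should call it unresolved. The evidence here is thin, so she cannot assume the thick ration is worse. Her own collections must decide.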